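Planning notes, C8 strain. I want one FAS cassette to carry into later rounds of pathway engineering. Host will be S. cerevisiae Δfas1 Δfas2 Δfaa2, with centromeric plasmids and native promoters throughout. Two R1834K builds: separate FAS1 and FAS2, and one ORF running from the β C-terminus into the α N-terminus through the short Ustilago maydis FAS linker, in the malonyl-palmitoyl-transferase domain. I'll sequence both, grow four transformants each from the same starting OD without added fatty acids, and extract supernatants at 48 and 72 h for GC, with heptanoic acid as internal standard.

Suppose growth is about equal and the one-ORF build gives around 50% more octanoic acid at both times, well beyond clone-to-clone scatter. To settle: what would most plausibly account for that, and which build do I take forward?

A foreign linker inside the malonyl-palmitoyl-transferase domain could in principle impair folding, or alter chain release in a way that merely looks like improvement. However, that domain is naturally assembled from the β C-terminus and α N-terminus, so you are joining ends that already meet, with a linker from a naturally single-chain fungal FAS. Your host also depends entirely on this enzyme for long-chain fatty acids. Equal growth without supplements, together with more octanoate, makes a serious defect unlikely.

The fusion also changes expression, because the α portion now comes from the same promoter and transcript as β, and any imbalance between separate plasmids disappears. This could contribute appreciably to a 50% gain. It limits how precisely you can assign the mechanism, but it is a benefit that travels with the cassette.

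The most plausible explanation is more fully assembled, active FAS, because the two parts are made in equal amounts and need not find each other, leaving fewer orphan subunits to be degraded. The titers do not establish faster catalysis per enzyme. With the advantage holding across transformants and at both times, take the one-ORF R1834K build forward, keeping the promoter and linker you tested.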